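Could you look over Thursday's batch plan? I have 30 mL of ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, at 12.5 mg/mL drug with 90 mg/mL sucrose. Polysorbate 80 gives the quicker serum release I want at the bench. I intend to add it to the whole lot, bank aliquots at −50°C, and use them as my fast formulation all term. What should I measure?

Release readings from thawed vials combine drug spilled during freeze-thaw with slow escape from vesicles whose contents have crystallized. Expect that remainder to release about half as fast as unfrozen material, so prepare your fast formulation fresh.

Polysorbate 80 can also agglomerate frozen liposomes despite sucrose. If a burst followed by slow release would suit you, test-freeze polysorbate 20 or Brij 30, rejecting vials that deposit or cloud within thirty minutes. Measure percent free drug at zero and thirty minutes, then compare 100 × (R30 − R0)/(100 − R0) against unfrozen and surfactant-free frozen controls.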